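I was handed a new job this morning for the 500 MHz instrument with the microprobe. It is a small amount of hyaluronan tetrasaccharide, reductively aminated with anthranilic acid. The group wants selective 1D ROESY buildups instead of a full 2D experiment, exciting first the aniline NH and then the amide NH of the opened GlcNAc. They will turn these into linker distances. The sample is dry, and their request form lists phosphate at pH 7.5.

If I simply ran this as submitted, I could report weak buildups as long distances when the aniline proton was really losing its magnetization to water. Selective ROESY suffers from exchange just as NOESY does.

The requested pH looks sensible by generic rates, which also tell me the amide should vanish above 9. I should not let those rates limit my search. This aniline probably keeps exchanging through protonation in weak base, and the sugar amide can still give restraints at pH 9.4. That is my first candidate, though the support is a single compound and my conditions may move it.

I will use 95% H2O and 5% D2O and take quick proton spectra from pH 6 to about 10 at the ROESY temperature, crowding the points above 8.5. Phosphate buffers poorly there, so I must recheck the pH. I will track both linker peaks separately and collect the buildups where the worse one is best, cooling if necessary.

I also need proton and carbon shifts at that pH and at 6. If they agree, I can reasonably offer the distances for neutral solution. Otherwise I will flag them as possibly specific to the alkaline form.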